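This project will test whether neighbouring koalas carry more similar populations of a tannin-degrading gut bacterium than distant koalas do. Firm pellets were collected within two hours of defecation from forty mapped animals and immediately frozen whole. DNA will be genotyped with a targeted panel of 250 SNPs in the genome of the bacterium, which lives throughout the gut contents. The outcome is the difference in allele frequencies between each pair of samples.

We will extract from the frozen pellets by the standard procedure. Freezing whole becomes a concern when a panel targets the animal's own genome. Host cells are concentrated on the surface, and shaving them off after freezing can lose most loci, so fresh pellets are then better shaken in lysis buffer and the wash frozen. Our loci belong to a bacterium distributed through the faecal mass, so the intact pellet is the appropriate sample.

Each pellet will be homogenised, and the mass specified by the stool kit will be bead-beaten and extracted. Every batch will include a blank, and second pellets from a subset of animals will measure repeatability.

We will fix read-depth and missingness thresholds before examining spatial patterns and report how many samples pass. For each pair, we will calculate the mean absolute difference in allele frequency across shared loci. Its association with geographic distance will be assessed by permuting locations among animals, since pairs that share an animal are not independent.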